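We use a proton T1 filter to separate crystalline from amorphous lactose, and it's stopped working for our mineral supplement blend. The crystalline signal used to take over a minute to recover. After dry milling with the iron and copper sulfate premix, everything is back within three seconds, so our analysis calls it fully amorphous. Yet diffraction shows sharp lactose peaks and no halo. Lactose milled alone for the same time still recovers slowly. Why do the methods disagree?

Trust the diffraction. Your lactose is still crystalline, but milling has most likely put it in close contact with paramagnetic iron and copper. These relax nearby protons, and spin diffusion probably carries the effect into the crystals. Dry milling with even a little paramagnetic salt can cut T1 from minutes to about a second with the crystal form intact, so fast recovery no longer means amorphous. The salts may also act as abrasives, shortening T1 through smaller crystals and more defects.

1. To distinguish these effects, mill lactose with a diamagnetic substitute such as zinc sulfate. Slow recovery implicates the paramagnetic metals.
2. Drop the filter for this blend and fit unfiltered carbon spectra to sharp crystalline and broad amorphous lineshapes, using standards with the same premix loading.
3. If paramagnetic broadening prevents that, use diffraction with an internal standard such as corundum, since a few percent amorphous material can give no visible halo.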